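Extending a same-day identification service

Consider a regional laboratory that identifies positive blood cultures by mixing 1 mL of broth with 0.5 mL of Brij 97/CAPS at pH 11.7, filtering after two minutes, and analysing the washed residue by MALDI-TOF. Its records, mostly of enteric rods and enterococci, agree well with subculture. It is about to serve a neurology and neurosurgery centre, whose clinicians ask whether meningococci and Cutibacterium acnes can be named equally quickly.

A promise based on those records could be wrong for both organisms. This preparation often misses meningococci and may miss *C. acnes* altogether, apparently because buffer-lysed cells wash through the filter. Even a thick wall does not ensure recovery.

Because outcomes vary between sites, establish tolerance locally for each species. Process seeded, blood-containing bottles beside an *Escherichia coli* control, handling meningococci in a biosafety cabinet, and verify that the corresponding colonies identify. Where only the target's direct preparation fails, rely on subculture of untreated broth, incubated anaerobically for *C. acnes*.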